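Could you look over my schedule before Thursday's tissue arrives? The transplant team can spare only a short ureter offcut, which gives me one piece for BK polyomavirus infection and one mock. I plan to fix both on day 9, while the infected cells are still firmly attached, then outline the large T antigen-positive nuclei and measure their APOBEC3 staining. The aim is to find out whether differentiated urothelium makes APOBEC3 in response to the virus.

Spend your single harvest at about day 21. The detachment you are trying to avoid marks the stage you need, because APOBEC3 becomes detectable around infected cells as they are isolated and expelled. On day 9, or even day 14, you could see convincing viral staining and almost no response. Infected cells should still be plentiful at three weeks.

Fix both pieces together and section each at several depths. First establish that infection is advanced, with inclusion-bearing or dissolving nuclei and VP1-positive cells lifting away. Next, stain for APOBEC3 together with large T antigen.

Widen your measurement too, since most responding cells lack viral protein and your outlines would exclude them. Record antigen-positive cells, their antigen-negative neighbours and faraway cells separately, each relative to the mock.

Treat the date as a starting point, as it has not been optimised. A blank result counts only if late foci are present and a known positive sample stains. If you see antigen without extrusion, culture the next offcut longer, as long as mock tissue holds up.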